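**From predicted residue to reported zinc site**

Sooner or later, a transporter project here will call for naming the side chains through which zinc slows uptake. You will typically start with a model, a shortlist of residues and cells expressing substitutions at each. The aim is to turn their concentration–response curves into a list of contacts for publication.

The customary approach accepts any shifted mutant as confirmation, which risks naming a bystander. In cultured cells, lysine and cysteine make zinc severalfold less potent at one alanine-tolerant position of the human dopamine transporter that probably doesn't bind it. Assume untested sites could mislead similarly.

1. Measure surface expression and basal uptake, because a damaged protein is hard to interpret.
2. Preincubate for 5 minutes with 0–10 mM zinc chloride. Include wild type and a known-ligand mutant to show intact and disrupted sites.
3. Subtract nonspecific uptake, normalize to zero zinc and fit one or two components, so background inhibition and changes in maximum aren't mistaken for high-affinity potency shifts.
4. Above all, measure candidate-to-zinc distances in any zinc-bound experimental structure, because results vary among labs and stable simulations validate nothing about contact. About 2–2.5 Å supports a ligand even when alanine is silent. Much more directs you to closer residues.
5. Without that support, record an alanine-tolerant position as unassigned. Try alanine at the other candidates next, and pursue those that diminish high-affinity inhibition.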